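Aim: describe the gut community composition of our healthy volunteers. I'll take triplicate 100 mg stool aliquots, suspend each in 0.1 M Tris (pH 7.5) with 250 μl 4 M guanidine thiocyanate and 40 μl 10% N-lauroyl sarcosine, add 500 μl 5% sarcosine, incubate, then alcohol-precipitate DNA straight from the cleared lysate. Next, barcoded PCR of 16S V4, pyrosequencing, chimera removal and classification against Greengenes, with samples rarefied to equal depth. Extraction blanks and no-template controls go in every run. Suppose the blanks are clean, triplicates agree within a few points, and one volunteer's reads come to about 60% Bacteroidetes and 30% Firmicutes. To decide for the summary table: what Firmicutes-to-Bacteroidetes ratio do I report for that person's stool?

I can't report a ratio for this person's stool from this extraction. The reads give 30/60 = 0.5, but that describes the DNA recovered, and the true ratio is probably higher.

The reason is the lysis step, which relies on guanidine and sarcosine with no bead beating or wall-digesting enzyme. Gram-negative Bacteroidetes open readily under those conditions. Many Firmicutes have thick peptidoglycan walls, and any that stay intact are discarded with the debris when I clear the lysate. The loss therefore falls mainly on the numerator of my ratio.

It could easily be large enough to change the description. As a rough illustration, if Firmicutes DNA is recovered half as efficiently as Bacteroidetes DNA, the underlying ratio is 1.0. At a third of the efficiency it is 1.5, and the dominant phylum is reversed. I don't know the actual efficiency, and it will vary with each volunteer's species, so I can't apply a correction factor.

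My controls don't address this. Clean blanks argue against contamination, while the triplicates share the same bias and would agree regardless. Rarefying only equalises depth.

I'll add bead beating with 0.1 mm beads before clearing the lysate, check recovery with a whole-cell mock community containing tough Gram-positives, and re-extract fresh aliquots from every volunteer. The table will use those results, labelled as 16S read ratios.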